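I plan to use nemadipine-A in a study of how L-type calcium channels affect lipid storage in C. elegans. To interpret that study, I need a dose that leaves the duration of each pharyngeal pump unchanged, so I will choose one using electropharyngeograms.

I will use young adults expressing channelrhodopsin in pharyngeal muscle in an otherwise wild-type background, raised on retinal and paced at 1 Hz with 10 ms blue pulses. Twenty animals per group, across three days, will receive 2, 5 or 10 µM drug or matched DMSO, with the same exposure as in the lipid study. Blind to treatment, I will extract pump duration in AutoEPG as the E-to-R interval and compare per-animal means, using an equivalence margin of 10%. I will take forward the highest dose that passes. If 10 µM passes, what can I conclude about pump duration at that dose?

I need the whole pump to be unchanged, so I should ask which events my measurement runs between. E marks the start of contraction, and R marks repolarization of the corpus. The terminal bulb finishes later, at the small r spike. Both regions use L-type channels, but nothing guarantees that they respond equally to nemadipine-A. A prolonged terminal bulb contraction could fall entirely outside E-to-R, however many animals I record and however well I blind the analysis.

If 10 µM passes, I can say that E-to-R is equivalent within 10% at 1 Hz. I cannot yet say that about full pump duration. Laboratories have had mixed results on such drug effects, so a change is a possibility I must test for myself.

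Before accepting the dose, I will add blinded manual scoring of E-to-r and apply the same margin to the per-animal means, stepping down to 5 or 2 µM if it fails. Because r is small and may often be unreadable, I will confirm the chosen dose with fast video of grinder movement.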